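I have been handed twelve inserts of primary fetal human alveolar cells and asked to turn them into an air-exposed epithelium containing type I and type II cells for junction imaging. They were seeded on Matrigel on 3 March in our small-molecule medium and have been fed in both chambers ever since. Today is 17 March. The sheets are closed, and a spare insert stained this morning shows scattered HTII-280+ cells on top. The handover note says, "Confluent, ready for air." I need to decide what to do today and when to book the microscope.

Before I remove any medium, I should ask whether the type II cells have had time to appear. In these fetal cultures the sheet closes around day 3, but HTII-280+ cells accumulate afterward, and they do so better under liquid. Lifting a newly closed sheet therefore leaves fewer of them, which is why it normally needs 7 to 14 days submerged.

These inserts have had medium in both chambers from 3 to 17 March. That makes 14 days, so lifting now cuts nothing short. Waiting longer is unlikely to help, since the type II fraction tends to fall during a third submerged week. I will follow the note as written.

Today I will remove the apical medium and keep the same medium in the lower chamber, changing it every two to three days. I will book the microscope between 24 and 31 March, which allows 7 to 14 days in air for the junctions to mature. Alongside the junction stain, I will use HTII-280 for type II cells and HTI-56 for type I cells.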